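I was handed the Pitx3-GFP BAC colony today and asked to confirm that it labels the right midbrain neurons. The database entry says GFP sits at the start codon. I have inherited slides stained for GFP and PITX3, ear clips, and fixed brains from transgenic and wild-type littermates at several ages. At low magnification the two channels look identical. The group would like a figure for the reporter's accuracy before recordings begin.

I should make sure the PITX3 antibody cannot see the reporter before I count anything. If the cloning left some PITX3 attached to GFP, the channels could be identical because they show one molecule, and wrongly labeled neurons would pass. I don't know how often that happens, and a database entry can't settle it.

PITX3 belongs in nuclei, so I'll look for staining in green neurites in single confocal slices, with wild-type tissue beside it. I'll turn up the gain too, since real signal may be faint. The ear clips will give me the junction. I'll amplify from the 5′ untranslated region into GFP, sequence, translate, and check against the immunogen. If there's a fusion, I'll transfect it and plain GFP separately and stain both.

What if only the fusion stains? Then the inherited overlap tells me nothing about accuracy, though the mice may be fine. I'd use tyrosine hydroxylase (TH), asking in wild types what fraction of PITX3 cells have TH and what fraction of TH cells have PITX3. GFP in age-matched transgenics should reproduce both fractions, even while the native pattern is changing. That would support matching populations, without proving each cell correct.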